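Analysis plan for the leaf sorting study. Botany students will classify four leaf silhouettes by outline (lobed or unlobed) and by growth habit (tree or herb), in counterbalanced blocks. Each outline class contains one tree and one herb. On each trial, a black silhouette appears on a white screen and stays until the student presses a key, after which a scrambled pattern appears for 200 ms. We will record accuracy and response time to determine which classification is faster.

We will compare the tasks directly, using identical display settings for all leaves. Such comparisons can mislead when a mask hides some items more than others and those items share an answer in only one task, because seeing nothing then becomes a clue. Here the pattern follows the response, so every leaf is in full view throughout the decision, and detection needs no matching. We will calculate each student's median correct response time per task and report the mean paired difference with a 95% confidence interval, alongside error rates.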